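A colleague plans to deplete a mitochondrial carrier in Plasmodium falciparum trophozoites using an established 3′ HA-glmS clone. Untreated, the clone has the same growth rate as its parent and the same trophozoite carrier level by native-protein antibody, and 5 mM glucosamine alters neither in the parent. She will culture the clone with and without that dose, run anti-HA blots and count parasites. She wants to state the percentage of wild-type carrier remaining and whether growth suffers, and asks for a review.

The plan is sound. Comparing a glmS line with itself misleads when the cassette has already changed expression. That happens at pfut, where tagging more than doubles the protein and a large fractional loss leaves an almost parental amount. Her clone, however, matches its parent in protein and growth, the protein match applies to the stage she will sample, and her dose does not affect the parent. The untreated clone is therefore a valid wild-type reference.

She can proceed as follows.

1. Synchronise the clone and divide it into cultures of equal parasitaemia and haematocrit, so that both start alike.

2. Add 5 mM glucosamine to one and leave the other untreated. Maintain the dose at each medium change, and dilute as needed to prevent overgrowth, recording every dilution.

3. Collect trophozoites at about 120 hours. Check smears first and adjust the harvest if one culture lags, since a stage difference can look like a change in abundance.

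4. Blot with anti-HA and anti-tubulin, keeping both signals within the linear range. Divide each HA signal by the tubulin signal from the same lane.

5. Divide the treated value by the untreated value and multiply by 100. As the clone's baseline relative to its parent is one, this is also the percentage of wild-type carrier remaining.

6. Count parasites in both cultures for three cycles, correcting for dilutions. An effect can be absent in the first cycle and clear by the third.

7. Repeat with independently prepared cultures, and present the remaining protein alongside growth, with the variation between repeats.

She should run the experiment as proposed and report the within-line result as depletion relative to wild type.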